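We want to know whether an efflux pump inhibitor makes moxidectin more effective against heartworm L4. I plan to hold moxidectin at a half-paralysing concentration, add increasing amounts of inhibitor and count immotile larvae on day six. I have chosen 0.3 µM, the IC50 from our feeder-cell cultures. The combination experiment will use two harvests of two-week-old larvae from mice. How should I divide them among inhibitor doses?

Borrowing an established IC50 is the usual way to fix the partner dose, but here it will probably paralyse almost nothing. Cultured larvae move well while developing poorly, and host-reared larvae can be a hundredfold or more less sensitive to moxidectin. Even a real tenfold enhancement could therefore go unseen at 0.3 µM.

Spend the first harvest locating the moxidectin curve. Test 0.3, 3, 10, 30, 60 and 100 µM against a vehicle control containing the highest solvent level. Look for precipitation in complete medium first, and add 200–300 µM only if it remains dissolved. Include cultured larvae for comparison, since the size of the difference is not well established.

Fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is the nominal concentration. Anticipate tens of micromolar, and confirm that responses straddle 50%. Use that midpoint for the second harvest, with vehicle and each agent alone as controls. If 50% is never reached, use the highest soluble dose without calling it half-paralysing.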